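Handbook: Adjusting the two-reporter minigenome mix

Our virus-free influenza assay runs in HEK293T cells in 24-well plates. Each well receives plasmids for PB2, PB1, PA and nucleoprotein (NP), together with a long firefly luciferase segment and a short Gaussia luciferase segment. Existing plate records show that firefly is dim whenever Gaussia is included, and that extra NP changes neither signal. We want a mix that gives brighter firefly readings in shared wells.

Most people would add polymerase and leave NP alone. That can lower both signals, especially firefly, even as the normalised ratio improves. NP that was sufficient at baseline may become inadequate, although this explanation is unproven.

1. Prepare baseline, extra NP, extra polymerase and a proportional increase of all four plasmids. The last is the likeliest to restore firefly.
2. Equalise total DNA with empty vector, so that DNA load cannot explain differences.
3. Run each reporter alone and both together in every mix, because the mix also affects reporters that have no competitor.
4. Divide each raw reading by its matching baseline reading. This measures output.
5. Calculate R = (firefly together / Gaussia together) / (firefly alone / Gaussia alone) within each mix. This measures balance, with values below one favouring Gaussia.
6. Accept a mix only if raw firefly increases in shared wells, because R can also rise when firefly alone falls.

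These expectations come from one system, so confirm them in a replicated pilot at our doses.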